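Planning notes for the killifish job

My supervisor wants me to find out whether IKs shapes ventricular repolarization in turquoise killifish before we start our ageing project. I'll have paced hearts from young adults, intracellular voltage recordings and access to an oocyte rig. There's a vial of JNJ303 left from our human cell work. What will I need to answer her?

I can't trust that vial here. In adult zebrafish, 10 µM prolongs action potentials with hardly any block of their expressed Kv7.1/KCNE1. Killifish might behave similarly.

My first attempt will be 30 minutes of 10 µM E4031, a second baseline, then 100 µM chromanol 293B on top, plus matched hearts on each alone. If E4031 magnifies chromanol's percentage APD80 effect, that's encouraging rather than conclusive. I also need a mostly late delay (APD80 minus APD25) and block of killifish channels in oocytes. I'll write "IKs" only when I have all three.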